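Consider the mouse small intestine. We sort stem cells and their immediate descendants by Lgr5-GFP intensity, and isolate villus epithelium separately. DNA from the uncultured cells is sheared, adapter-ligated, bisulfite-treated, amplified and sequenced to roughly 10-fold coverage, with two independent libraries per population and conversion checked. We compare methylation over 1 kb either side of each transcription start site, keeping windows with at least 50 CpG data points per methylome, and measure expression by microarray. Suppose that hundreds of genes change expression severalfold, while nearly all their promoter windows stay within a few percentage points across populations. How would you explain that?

My first thought is whether the measurement could be too blunt. With 50 observations, a window's standard error is roughly three points at 5% methylation and seven at 50%, and most promoters will have far more data. Noise would also scatter the populations apart, so it can't manufacture such close agreement. Averaging over 2 kb could hide a change at a few CpGs, but a 400 bp stretch switching fully would typically move the window by ten points or more. Widespread promoter switching would show.

Could the populations simply be too mixed? Severalfold expression differences in hundreds of genes tell me they are well separated.

So I would take the result at face value: these genes change expression largely without changing promoter methylation. Many promoters are CpG islands that stay unmethylated whether the gene is on or off, so low methylation permits transcription without setting its level. Over the few days from crypt to villus, changing Wnt, Notch and BMP signals can act through transcription factors, enhancers and histone modifications on an already permissive methylome. Changes at distal enhancers or individual CpGs remain possible, since this analysis doesn't address them.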